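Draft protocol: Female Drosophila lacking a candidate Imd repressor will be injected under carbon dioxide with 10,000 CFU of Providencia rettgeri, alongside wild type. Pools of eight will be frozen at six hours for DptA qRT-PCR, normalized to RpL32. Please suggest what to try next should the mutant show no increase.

Comments: This design seeks extra output under strong stimulation. A response with little capacity left can look identical with or without its brake. DptA may be in that state here, although this is unproven, so more replicates could simply repeat a false negative.

Under this challenge, Diptericins can entirely miss a lost Imd inhibitor that Attacin D (AttD) exposes. Findings vary among labs, so test this as you go.

1. Measure AttD in the same cDNA, relative to infected wild type.
2. Repeat with unchallenged flies of each genotype and a pirk mutant, which should exceed wild type. If it doesn't, lower the dose or change transcripts.
3. If you switch stimulus, choose a transcript whose induction disappears in Relish mutants and persists in Toll-deficient spätzle mutants. Pathway dependence shifts with the challenge, and Toll input can mask a repressor of Relish-only transcription.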